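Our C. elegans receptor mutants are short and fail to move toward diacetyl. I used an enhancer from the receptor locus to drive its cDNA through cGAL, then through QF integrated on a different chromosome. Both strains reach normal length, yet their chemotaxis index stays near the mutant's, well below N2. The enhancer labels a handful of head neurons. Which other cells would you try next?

Run chemotaxis on worms that carry each driver alone, with an intact receptor gene and no effector. Use the same integrants and zygosity as in the rescue, alongside background-matched worms without them. The receptor enhancer fragment could itself impair chemotaxis while leaving length untouched. It went with you when you changed activator and chromosome, so the second failure does not establish that cells are missing.

If both drivers impair the behavior, suspect the fragment and check a comparable construct with another enhancer. Read your rescue scores against the driver-only scores as well as N2.

Next, pick a sparse driver from an unrelated gene, verify that it reaches those head neurons, and confirm that it is harmless. Repeat the rescue and add a knockdown, with the suspect construct absent. Full rescue and a matching knockdown defect would point to the receptor-expressing cells in that pattern.

The evidence for this problem is slim and comes from flies. If your drivers prove harmless, pursue other cells, timing, dose, isoform and background.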